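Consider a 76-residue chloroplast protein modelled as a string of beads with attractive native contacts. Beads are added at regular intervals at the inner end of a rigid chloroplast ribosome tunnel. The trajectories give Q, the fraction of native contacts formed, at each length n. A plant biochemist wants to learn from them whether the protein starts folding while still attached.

Let τ be the time between additions. During τ, the chain both rearranges locally and diffuses outward. If only rearrangement mattered, reducing τ would lower Q or leave it unchanged.

However, each bead also needs room. Beads enter at a rate of 1/τ, while outward diffusion takes time of its own. When entry outpaces transport, more beads should share the same space. Contacts are scored by distance, so Q can rise even if the protein cannot fold until release. Thus τ must accommodate both processes, and the procedure follows.

First, stability affects both folding and escape, since overstabilized chains can lodge in the tunnel. Fix the contact energy using the experimental folding free energy.

Second, preserving the ratio of synthesis time to folding time requires

τ₀ = real time per residue × (simulated refolding time / experimental refolding time).

For example, 0.1 s per residue and a model that folds 100,000 times faster than reality would give 1 μs.

Third, this expression contains no transport term. Time the escape of released chains, and treat τ far below that value as a rough warning.

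Fourth, and decisively, an interval free of this bias should give a profile that survives further slowing. Starting from τ₀, require

mean Q(n, τ) ≈ mean Q(n, 10τ) for every n,

within uncertainties from 30 to 50 independent trajectories per interval. Select the smallest τ that satisfies this, and reapply the condition before reducing it.

Fifth, higher Q at the shorter interval calls for slower growth. The crowding argument has little direct support and predicts no particular size, so test its consequences. Tunnel occupancy should be higher at equal n, and the surplus contacts should decay during a pause and be absent in unconfined growth. None of this establishes crowding in living chloroplasts.

Sixth, low Q could still mean insufficient time. Induce partial structure in the tunnel with stronger contacts, then reinstate the calibrated value. Rapid loss of that structure implies instability.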